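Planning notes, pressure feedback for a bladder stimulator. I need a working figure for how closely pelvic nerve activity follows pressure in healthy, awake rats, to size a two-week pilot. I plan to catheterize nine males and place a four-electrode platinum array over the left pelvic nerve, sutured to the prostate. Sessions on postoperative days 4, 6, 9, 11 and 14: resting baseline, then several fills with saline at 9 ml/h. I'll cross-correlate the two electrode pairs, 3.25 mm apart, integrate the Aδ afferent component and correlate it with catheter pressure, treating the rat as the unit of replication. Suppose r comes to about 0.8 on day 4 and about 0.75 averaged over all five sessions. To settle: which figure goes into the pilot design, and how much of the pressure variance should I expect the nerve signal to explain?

The pilot will run for two weeks, so the figure should describe performance over that period. Day 4 is a single early session, whereas the five-session average spans the intended implant duration and rests on more recordings from each rat.

Could encapsulation or electrode deterioration make that average too optimistic? Either could weaken small Aδ signals, but the recordings extend to day 14, so whatever loss occurs is already included in the 0.75. The implied change is also modest. If day 4 gives 0.80, the other four sessions average about 0.74, and a steady decline would put day 14 at roughly 0.70. That still leaves a useful relationship with pressure, and with nine rats a difference of 0.05 could simply be sampling variation. There is no reason to discount the figure again for a pilot of the same length.

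Squaring 0.75 gives about 0.56, compared with 0.64 for day 4 alone. For the sample size, I'll Fisher-transform the correlations, average them within each rat and use the spread among the nine rats, since repeated fills do not add independent animals.

The design figure is r ≈ 0.75. I should expect the nerve signal to explain roughly 56% of the pressure variance in a linear fit under these filling conditions, leaving about 44% unexplained for the feedback controller to tolerate.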